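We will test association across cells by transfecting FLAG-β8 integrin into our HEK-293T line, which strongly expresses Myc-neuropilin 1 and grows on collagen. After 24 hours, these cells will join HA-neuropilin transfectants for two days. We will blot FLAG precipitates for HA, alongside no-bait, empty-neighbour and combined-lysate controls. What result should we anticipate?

**Review:** Association after lysis is the obvious objection, but your combined lysates will reveal it.

One new construct per population looks like a minimal system, in which binding can fade for want of supporting parts. A peptide trimmed near its core can likewise stimulate T cells poorly, possibly because its flanks stabilised its presentation. With β8, the corresponding loss is neuropilin from the bait cell, which leaves capture from neighbours undetectable.

That failure requires bait cells short of neuropilin, and your line already makes plenty. Its Myc tag also keeps it out of the HA readout.

Proceed unchanged. I would expect an HA band, although the evidence doesn't predict its strength. Divide it by recovered integrin, and accept association between cells if it exceeds the controls and the no-bait lane is clean.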